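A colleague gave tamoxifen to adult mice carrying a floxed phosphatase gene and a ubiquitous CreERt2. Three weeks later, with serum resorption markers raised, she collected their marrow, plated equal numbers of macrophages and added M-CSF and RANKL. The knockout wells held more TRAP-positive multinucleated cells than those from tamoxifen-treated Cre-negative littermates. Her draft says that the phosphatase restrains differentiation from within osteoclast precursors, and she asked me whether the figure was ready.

I told her that the figure shows only that marrow from knockout animals has greater osteoclast-forming capacity. Her cells spent three weeks among mutant stroma, cytokines and hormones, which could have primed or enriched the precursors. That history can survive equal plating and could explain the entire difference. More mice would simply repeat it.

She should grow macrophages from Cre-positive and Cre-negative floxed mice that have never received tamoxifen, then split each preparation between vehicle and 4-hydroxytamoxifen, starting at 300 nM for 72 hours. After confirming loss of the phosphatase by immunoblot, she should add RANKL, including a submaximal dose, and measure osteoclast numbers and resorption. The intrinsic effect is treated minus vehicle in Cre-positive cells, less the same difference in Cre-negative cells.

If this reproduces her increase, her sentence has support. If deletion is efficient and the confidence interval sits near zero, excluding her original effect, action in other cells is the better explanation. A role in earlier progenitors, or one needing signals absent from the dish, would remain possible.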